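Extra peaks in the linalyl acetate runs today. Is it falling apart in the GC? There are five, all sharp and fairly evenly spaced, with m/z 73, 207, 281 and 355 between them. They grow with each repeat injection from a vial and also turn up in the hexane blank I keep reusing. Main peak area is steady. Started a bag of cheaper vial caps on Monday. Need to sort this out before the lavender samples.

Your linalyl acetate looks fine. Those ions are typical of siloxanes, almost certainly from the new caps. Each puncture exposes more silicone to the solvent, which explains the growth and the contaminated blank. Breakdown would give terpenes such as myrcene and ocimenes, with a strong m/z 93.

To confirm, put fresh hexane in two clean vials, one with each type of cap, and inject each four or five times. If you have no old caps, use foil.

1. If only the new cap gives growing peaks, return to the old type or use good PTFE-lined septa, with the PTFE facing the sample. Remake any standards stored under the cheap ones.
2. If both give peaks, replace the syringe wash solvent and wash vial septa, and rinse the syringe. Check for a burred needle too, since it tears out silicone crumbs.
3. If they persist, run the method without injecting. Peaks there point to the inlet, so change the septum and liner. If that run is clean, try another syringe and bottle of hexane.

The column shouldn't need attention, as its bleed gives a rising baseline rather than sharp peaks.

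Once a fresh blank is clean, go ahead with the lavender. Use separate vials for replicates and blanks, since even good septa leach once pierced.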